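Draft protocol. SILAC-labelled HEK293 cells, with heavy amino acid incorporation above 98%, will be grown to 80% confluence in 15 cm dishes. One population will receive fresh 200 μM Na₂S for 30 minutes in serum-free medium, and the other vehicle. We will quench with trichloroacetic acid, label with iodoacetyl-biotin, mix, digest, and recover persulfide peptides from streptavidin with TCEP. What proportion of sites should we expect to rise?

Comments. Incomplete labelling is the customary worry with SILAC, but your incorporation is high enough to dismiss it.

More depends on giving an indirectly acting reagent so little time. When another reaction has to come first, its pace can limit the product however generous the dose. Sulfide cannot modify a reduced thiol until one of the two has been oxidized, and half an hour probably allows too little of that here. You could identify hundreds of peptides, all present beforehand, and mistake them for targets.

Be prepared for almost no sites to rise. That can happen in HEK293 under these conditions, even though polysulfide raises most quantified sites. Results elsewhere are mixed: sulfide salts can raise total persulfidation in other cells over 1 to 24 hours, and the reason for the difference is untested. Find out how your cultures behave.

1. Pilot the pulse against vehicle, alongside 200 μM Na₂S₄ for 30 minutes.
2. Normalize to the median ratio of non-cysteine peptides in the unenriched input.
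3. If only polysulfide shifts the ratios, report no detectable induction by this pulse.
4. If neither does, troubleshoot reagents, enrichment and normalization.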